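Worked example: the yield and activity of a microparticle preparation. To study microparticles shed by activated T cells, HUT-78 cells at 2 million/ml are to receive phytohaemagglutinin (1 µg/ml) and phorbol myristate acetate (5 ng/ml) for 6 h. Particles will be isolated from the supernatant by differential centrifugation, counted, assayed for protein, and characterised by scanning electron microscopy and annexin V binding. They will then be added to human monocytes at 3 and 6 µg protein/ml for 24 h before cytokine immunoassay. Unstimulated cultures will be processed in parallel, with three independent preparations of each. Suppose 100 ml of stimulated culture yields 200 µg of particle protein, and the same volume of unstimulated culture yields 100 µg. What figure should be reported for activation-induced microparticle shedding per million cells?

Differential centrifugation removes cells and large debris at low speed, then pellets microparticles at high speed, so pellet protein measures the material shed. Apoptotic bodies also bind annexin V, but they would have to survive the clearing spins in quantity to distort the yield. Six hours of this stimulation should cause little extra death, most large bodies sediment early, and electron microscopy would reveal substantial contamination.

Each 100 ml culture contains 200 million cells. Stimulated cells therefore yield 1.0 µg per million, and unstimulated cells yield 0.5 µg per million. Subtracting basal release, report **0.5 µg of activation-induced microparticle protein per million cells over 6 h**, a doubling of shedding.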